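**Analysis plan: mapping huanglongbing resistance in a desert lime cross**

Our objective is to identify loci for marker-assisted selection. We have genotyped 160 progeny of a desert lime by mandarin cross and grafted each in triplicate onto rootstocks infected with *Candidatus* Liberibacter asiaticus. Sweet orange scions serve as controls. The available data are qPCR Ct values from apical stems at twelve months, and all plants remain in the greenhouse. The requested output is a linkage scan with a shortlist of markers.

Every sampled stem was attached to infected roots, so even strong signals may reflect imported or dead bacteria. Mapping these values could misclassify resistant progeny and obscure loci.

We will therefore score phenotypes from repeated leaf tests, budwood transmission to healthy sweet orange at 12 and 24 months, and finally new leaves 30 days after cutting to 5 cm above the union. Reproducible leaf infection or control-like transmission defines susceptibility. Negatives throughout, with positive controls, define apparent resistance. Because supporting evidence covers few genotypes, we will tabulate stem and leaf disagreement before scanning.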